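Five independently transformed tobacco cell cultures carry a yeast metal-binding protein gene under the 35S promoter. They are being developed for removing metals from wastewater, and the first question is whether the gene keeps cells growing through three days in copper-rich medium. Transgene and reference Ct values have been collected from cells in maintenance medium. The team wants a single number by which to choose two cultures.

The RNA came from cells that had never faced excess copper. To see why that matters, let a transcript be made at rate s and decay with rate constant k. Its abundance approaches s/k. Stress can change either term, even with 35S, so abundance in maintenance medium need not predict abundance during exposure. A useful gene could fade and seem ineffective.

Each efficient PCR cycle doubles the product, making starting abundance proportional to 2^−Ct. Normalizing to references unaffected by copper gives 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(references). Dividing treated abundance by untreated abundance yields:

Retention = 2^−(ΔCt with copper − ΔCt without).

Thus, a two-cycle rise leaves a quarter of the transcript. However, a weak culture can have perfect retention, so the number to select on is ΔCt with copper, lowest first.

To obtain it, sample all five cultures and untransformed cells in both media, using three independent flasks each at the assay's dose and timing. Report retention alongside growth. Such masking has little documentation, and that concerns salt, so judge any copper effect against variation among your flasks.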